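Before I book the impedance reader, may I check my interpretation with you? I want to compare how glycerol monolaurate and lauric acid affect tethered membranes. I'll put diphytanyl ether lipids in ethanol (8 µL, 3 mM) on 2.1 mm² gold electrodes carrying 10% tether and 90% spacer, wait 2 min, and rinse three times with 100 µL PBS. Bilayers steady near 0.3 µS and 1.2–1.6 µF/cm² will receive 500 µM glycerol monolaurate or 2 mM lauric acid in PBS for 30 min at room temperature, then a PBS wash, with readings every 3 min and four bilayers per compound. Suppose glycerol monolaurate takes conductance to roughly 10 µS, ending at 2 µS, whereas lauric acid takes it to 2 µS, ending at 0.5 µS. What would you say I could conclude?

Your supposed changes are large relative to the 0.3 µS baseline. Glycerol monolaurate raises conductance about 33-fold and leaves it about sevenfold high, while lauric acid raises it about sevenfold and leaves it less than twofold high.

Liquid exchange could itself disturb a bilayer, but it would have to add several microsiemens, preferentially in one group, to overturn that comparison. These membranes are anchored, have already survived three rinses and are selected for a steady seal. With gentle, bubble-free exchanges, I would expect shifts of roughly a tenth of a microsiemens. Both groups also get the same handling, and washing lowers their conductance. A PBS-only exchange would help you interpret lauric acid's small 0.2 µS residual, but the main contrast doesn't depend on it.

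The unequal concentrations also deserve thought, since micelle formation influences how these compounds act. Their critical micelle concentrations in PBS are roughly 60 µM for glycerol monolaurate and 1 mM for lauric acid, so both should be above threshold, although by different multiples. That prevents you from quoting a general potency ratio, but it doesn't undermine the ranking, because the larger effect comes from the compound present at a quarter of the concentration.

You could conclude that, at these concentrations, both compounds increase the ionic permeability of this membrane, with glycerol monolaurate producing about five times the peak conductance and a substantial effect that persists after washing. Lauric acid's effect is smaller and largely reversible. The remaining 2 µS could reflect lasting defects or retained glycerol monolaurate, and a sustained capacitance rise would support thinning or lipid loss, though conductance alone won't establish the mechanism. I would book the reader and run it as planned.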